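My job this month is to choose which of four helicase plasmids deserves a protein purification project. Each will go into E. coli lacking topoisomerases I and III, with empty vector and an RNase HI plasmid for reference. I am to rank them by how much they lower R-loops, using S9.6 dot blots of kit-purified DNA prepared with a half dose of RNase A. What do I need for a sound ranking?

My ranking is only useful if a paler spot means fewer hybrids. Yet preparations like these can retain double-stranded RNA, which the antibody also recognizes. That background is particularly heavy in this mutant and lighter when RNase HI is overproduced. Even my reference plasmid could look convincing through loss of RNA, and I could spend months purifying a helicase chosen for the wrong reason. Perhaps sick cells simply carry more RNA into the preparation, but nobody has established that, and I can proceed without knowing.

I need RNase III in every sample, references included. I'll adopt the recommended recipe, which hasn't been benchmarked against others:

1. I'll set out duplicate 300 ng aliquots in RNase III buffer.
2. Both get 2 U of RNase III, and one also gets 0.8 μg of RNase HI.
3. After 3 hours at 37°C, I'll extract with phenol/chloroform, precipitate with ethanol and load one membrane evenly.

Each plasmid's score will be its RNase III spot minus its double-digest spot. I'll put forward the helicase that lowers this score most relative to empty vector.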